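In Arabidopsis circadian luminescence assays, giving seedlings a few extra light/dark cycles in the 96-well plate seems harmless, or even good for synchrony. Instead, it weakens their subsequent rhythms in darkness. Over one to three cycles, rhythms become progressively more damped and less precise, and each cycle delays phase by roughly an hour. After three, expect around a quarter of seedlings to fail curve fitting. Scoring only the fitted seedlings then biases the average toward stronger rhythms.

Avoid this added weakening and delay by recording on the day of transfer. Entrain seedlings on growth plates in 12 h light/12 h dark, under 100 μmol m^-2 s^-1 white light at 22°C. In the second half of the day, move six-day-old seedlings into wells containing agar medium with 3% sucrose and your treatment or solvent. Start recording at that dusk, in darkness at 21°C.

Estimate period and relative amplitude error (RAE) by FFT-NLLS; higher RAE means a less reliable rhythm. A workable way to count every seedling is to assign failed fits an RAE of 1. Report the resulting mean alongside the fitted-only mean and the percentage of failures.

Salicylic acid at 0.5 to 1 mM counters the deterioration, but it is not a neutral stabilizer. It can shorten period, and at 1 mM it advances phase and causes chlorosis.

Why the extra cycles weaken and delay rhythms is unknown. Seedlings left longer in the wells also grow older, so age rather than the wells could be responsible. Matching both age and time in the wells keeps groups comparable either way.

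If your setup differs or rhythms stay weak, record freshly transferred six-day-old and nine-day-old seedlings on one plate beside nine-day-old seedlings that spent three cycles in the wells. Limit time in the wells if only the last group deteriorates, control age if both older groups do, and accept the extra cycles if neither does.

These effects occur in darkness after white-light entrainment on 3% sucrose with DMSO. The weakening is established for CCR2:LUC, and the delay for both CCR2:LUC and GI:LUC. Do not extend the hour-per-cycle rate beyond three cycles. Constant light, larger vessels and media without sucrose or DMSO are untested, so treat extra cycles there as a variable to control.

By default, start recording at dusk on the day of transfer, match age and time in the wells across groups, and count unfitted seedlings when scoring robustness.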